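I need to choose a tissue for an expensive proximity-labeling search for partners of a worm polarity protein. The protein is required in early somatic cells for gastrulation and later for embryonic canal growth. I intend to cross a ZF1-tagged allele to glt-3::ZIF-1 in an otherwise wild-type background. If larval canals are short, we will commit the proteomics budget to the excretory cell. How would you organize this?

As designed, short canals could send your budget to the wrong tissue. Available glt-3 and pgp-12 reporters have embryonic expression outside the excretory cell, so your driver could strip the protein from other cells as well.

Begin by viewing a reporter for your fragment, at the same copy number, across whole embryos throughout canal growth. Should it appear elsewhere, express ZIF-1 from the 785 bp preceding the T28H11.8 start codon. That promoter's reporter is visible only in the excretory cell before and after hatching. Confirm this for your construct.

Your background also needs changing. Native ZIF-1 clears ZF1-tagged proteins from early somatic cells, just when yours is needed for gastrulation. Build the strains in zif-1(gk117), which is viable and avoids this loss. Compare hatching and canals with and without the tag before introducing the driver.

Then deplete, checking that adjacent tissues retain the protein. Run a driver-only control, and test the tag over a null for signs of residual function. Commit the proteomics to the excretory cell if the verified driver shortens canals and the tag-only and driver-only animals are normal.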